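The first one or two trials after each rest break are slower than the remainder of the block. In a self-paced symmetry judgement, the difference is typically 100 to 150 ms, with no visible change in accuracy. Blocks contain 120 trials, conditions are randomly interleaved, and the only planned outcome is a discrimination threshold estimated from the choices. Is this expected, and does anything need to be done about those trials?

Yes, this is expected, and you can keep those trials. People commonly take a trial or two to settle back into a task after a break. Your threshold depends only on choices, accuracy appears unchanged, and the affected trials make up less than 2% of the data, spread randomly across conditions.

If a reviewer asks, refit without the first two trials of each block to show how little the thresholds move. Should you later run a version that measures response times, start each block with two warm-up trials that you have decided in advance to discard.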